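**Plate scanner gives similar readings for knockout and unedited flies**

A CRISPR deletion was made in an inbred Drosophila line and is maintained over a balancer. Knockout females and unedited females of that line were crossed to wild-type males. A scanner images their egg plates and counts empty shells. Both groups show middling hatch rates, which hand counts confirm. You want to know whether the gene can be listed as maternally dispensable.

Hold off on that label. The unedited line is losing embryos too, and an intact shell cannot tell the scanner when development stopped. Equal totals may conceal different failures.

Add heterozygous balancer sisters, mated to the same males. Much better hatching from them suggests a masked recessive background defect, so using them as the sole reference could overstate the deletion's effect.

Next, look inside the eggs of all three groups. Fix brief lays at about 50 and 90 minutes, aiming for 150 or more eggs per cross, and stain with DAPI. Through cycle 8, cycle ≈ 1 + log2(nuclei); beyond that, use peripheral nuclei. Model cycle by ordinal logistic regression on genotype and collection time, Holm-correcting the three contrasts.

Crucially, run the model twice: with all embryos, then with the unedited line's characteristic arrest stage excluded from every group. Report both, including the proportions excluded. A maternal role is supported if the controls converge and the knockout stays distinct from each. If knockout and background failures coincide in stage, outcross or test a rescue transgene.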